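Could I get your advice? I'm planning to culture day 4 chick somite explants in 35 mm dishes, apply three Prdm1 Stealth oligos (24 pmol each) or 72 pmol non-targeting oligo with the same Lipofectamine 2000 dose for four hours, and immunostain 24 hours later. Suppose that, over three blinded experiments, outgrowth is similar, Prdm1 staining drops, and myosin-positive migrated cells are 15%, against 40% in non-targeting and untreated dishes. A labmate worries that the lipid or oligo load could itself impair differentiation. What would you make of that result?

Your labmate's concern is reasonable in principle, since cationic lipid and duplex RNA can stress primary cells and reduce differentiation. To explain your result, though, that stress would have to cut the myosin-positive fraction by more than half. Your non-targeting dishes receive the same lipid dose, the same 72 pmol of total oligo and the same four-hour exposure, yet they match untreated dishes at 40%. The delivery burden therefore has little or no effect on this readout. Similar outgrowth also argues against general toxicity or a gross failure of migration.

What that control cannot cover is an off-target effect of one particular Prdm1 sequence. Reduced staining shows that you hit the intended target, but does not show that you hit nothing else. Stealth modification and pooling at a third of the total dose each reduce this risk, and an unintended target would have to suppress myosin strongly while sparing outgrowth. That is possible, but less likely than an effect of the protein you can see has fallen.

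I would read the result as good evidence that Prdm1 knockdown reduces myogenic differentiation among the migrated cells, from 40% to 15% or by about 60%, and that lipid or oligo load is not the cause. Go ahead as planned. At a single 24-hour time point, describe it as fewer myosin-positive cells, since a delay and a lasting block would look alike. If you later want to strengthen the gene-specific claim, show that two of the oligos each reproduce the effect separately.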